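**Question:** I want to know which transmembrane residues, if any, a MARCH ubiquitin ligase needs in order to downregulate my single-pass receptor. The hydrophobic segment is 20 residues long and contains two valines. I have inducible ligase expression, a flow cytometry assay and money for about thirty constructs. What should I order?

**Best answer:** You'll be inferring a part's job from what fails when you alter it, and a local alteration can make the surviving parts obstructive. In gene enhancers, destroying one binding site can silence expression just by unleashing a repressor, and destroying the repressor's sites too restores it. Likewise, one substitution can turn a merely permissive helix into an interfering one, so a scan may overcount required residues.

No resistant point mutant, however conservative, proves that the native sequence is needed. Order a 20-valine replacement first, with boundary anchors, juxtamembrane regions and tail lysines intact, plus a polyleucine version to test your two valines. Verify surface expression and compare with wild type. If both stay susceptible, scan the flanks. If they resist, scan the helix and add candidate residues back.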